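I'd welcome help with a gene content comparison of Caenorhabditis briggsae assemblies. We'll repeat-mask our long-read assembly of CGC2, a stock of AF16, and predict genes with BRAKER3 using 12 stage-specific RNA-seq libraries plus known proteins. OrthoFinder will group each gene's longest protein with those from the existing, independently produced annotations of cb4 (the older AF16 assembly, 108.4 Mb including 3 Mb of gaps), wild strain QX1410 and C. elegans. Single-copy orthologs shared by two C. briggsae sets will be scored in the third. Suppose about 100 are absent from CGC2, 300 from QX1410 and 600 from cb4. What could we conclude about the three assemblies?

OrthoFinder sees only predicted proteins, so an absence can mean missing DNA, or intact DNA whose gene was overlooked, fused to a neighbour or modelled badly enough to group elsewhere. Those annotation errors would roughly cancel if all three genomes were annotated alike. Here, CGC2 gets BRAKER3 with 12 RNA-seq libraries, while the others bring different masking, software and evidence. Among roughly 15,000 to 18,000 scored orthologs, your differences of 200 to 500 amount to about 1 to 3%. Two pipelines run on the same assembly can easily differ by that much, so annotation could produce the entire ranking.

The gaps in cb4 probably do cost some genes. They cover about 2.8% of its length, which would suggest roughly 400 to 500 orthologs if they held typical sequence. However, gaps tend to fall in repeats, and short ones often clip a gene without removing it, so that apparent agreement with 600 doesn't establish the cause. QX1410 adds a further difference, because a wild strain can truly lack genes shared by the two AF16 sets, however well it is assembled.

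You could conclude that the CGC2 gene set recovers the most shared orthologs, but you couldn't rank the assemblies' completeness from these counts. CGC2 may well be better than cb4, yet I would expect many of the absent genes to be present in the DNA. Align each missing protein directly to the relevant genome with miniprot, and classify the locus as intact, disrupted, in a gap or absent from continuous sequence. Then reannotate all three with identical masking and BRAKER3 evidence and repeat the count, checking remaining QX1410 absences against its reads.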